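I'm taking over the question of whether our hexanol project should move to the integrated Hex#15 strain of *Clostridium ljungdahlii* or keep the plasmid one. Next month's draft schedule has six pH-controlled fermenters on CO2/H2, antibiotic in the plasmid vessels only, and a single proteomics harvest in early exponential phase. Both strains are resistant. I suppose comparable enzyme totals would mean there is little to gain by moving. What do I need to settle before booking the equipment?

The harvest schedule needs changing first. Comparable totals that early wouldn't show that the strains are equally good. The plasmid strain should lose more than a third of its pathway enzyme level by stationary phase, while the integrated one gains about half. I could miss a gap approaching threefold.

I'll locate both plateaus with a pilot, following density, pH and products. Then each vessel gets two 15–50 mL harvests, one in early exponential phase and one as its growth levels off. I'll total the enzymes by operon as well as by pathway so that a weak operon shows up.

The antibiotic plan also has to change. As drafted, I'd expect the integrated strain to win on titer by more than tenfold, whereas a fair comparison should give something like five- to eightfold. All six vessels will get the same drug exposure, gas and pH regime.

I'm booking twelve proteomics samples and enough fermenter time for production to finish. Final titers will decide whether we move.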